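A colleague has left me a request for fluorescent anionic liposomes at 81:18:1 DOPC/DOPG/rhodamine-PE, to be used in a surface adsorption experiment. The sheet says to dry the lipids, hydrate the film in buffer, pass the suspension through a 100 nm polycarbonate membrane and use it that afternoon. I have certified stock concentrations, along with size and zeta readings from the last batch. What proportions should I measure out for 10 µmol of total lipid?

Would the finished ratio differ from what I pipette? That happens when vesicles are fused in fluorinated-oil droplets and released, which retains DOPG better than DOPC or dye. These liposomes are only hydrated and extruded, and those steps do not appreciably shift this mixture. I can therefore use the requested ratio directly: 8.1 µmol DOPC, 1.8 µmol DOPG and 0.1 µmol rhodamine-PE. I'll mix them thoroughly in solvent, make sure the whole film hydrates, and take the usual size and zeta readings after extrusion.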